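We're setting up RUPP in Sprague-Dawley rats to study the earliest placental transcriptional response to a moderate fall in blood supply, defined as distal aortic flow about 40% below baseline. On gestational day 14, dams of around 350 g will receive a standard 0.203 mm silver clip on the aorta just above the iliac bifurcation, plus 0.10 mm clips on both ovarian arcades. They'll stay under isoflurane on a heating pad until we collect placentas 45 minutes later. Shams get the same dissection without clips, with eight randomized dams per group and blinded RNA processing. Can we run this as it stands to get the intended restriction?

The conventional expectation is that these clips reduce uterine perfusion by roughly 40%. That figure, however, describes the established model, usually assessed days after surgery, and often refers to pressure. The present experiment needs a particular aortic flow within 45 minutes, so the question is what the clip does immediately.

The distal aorta of a 350 g rat is more than a millimeter across. A 0.203 mm gap flattens it into a slit, and two layers of vessel wall must fit inside that gap. With each wall on the order of a tenth of a millimeter or somewhat less, very little lumen remains. Resistance through a slit rises roughly with the inverse cube of its height, so the initial result could be close to occlusion.

Survival of ordinary RUPP pregnancies does not rule this out, because collateral enlargement and vascular adaptation can restore perfusion over days. Downstream dilation acts quickly, but it cannot overcome a nearly closed inlet. The ovarian clips restrict the main alternative uterine supply, and isoflurane tends to lower the driving pressure. Shams account for dissection and anesthesia, and the heating pad limits cooling, but neither establishes the severity of the restriction.

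The likely outcome is therefore an acute fall in flow considerably greater than 40%, giving a transcriptional response to severe ischemia. The direction of this error seems probable, although its size cannot be calculated reliably from the clip gap.

The protocol should not run as it stands. In a few pilot dams, place a transit-time flow probe on the distal aorta and, with the ovarian clips on, titrate a wider clip or adjustable occluder to about 60% of baseline flow. Then confirm in each study dam that flow stays near that level throughout the 45 minutes, with matching probe placement in shams.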